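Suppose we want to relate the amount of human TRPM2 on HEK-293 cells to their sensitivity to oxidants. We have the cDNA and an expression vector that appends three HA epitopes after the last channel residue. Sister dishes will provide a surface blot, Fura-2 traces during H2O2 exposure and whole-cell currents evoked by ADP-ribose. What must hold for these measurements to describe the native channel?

Whole-cell current is I = N × Po × i, the product of surface channel number, open probability and single-channel current. Biotinylation reports only on N. With C-terminal 3xHA, human TRPM2 still reaches the surface, but ADP-ribose currents fall steeply and H2O2 responses nearly vanish, probably because Po drops. The tag must therefore be chosen by function. Encode one HA copy followed directly by a stop codon, which recovers most activity. Since full recovery remains uncertain, check calcium responses and peak current per unit capacitance against untagged and mock controls.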